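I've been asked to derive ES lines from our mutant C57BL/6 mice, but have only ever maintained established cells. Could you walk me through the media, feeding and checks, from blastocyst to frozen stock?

Use 2i/LIF, which works well for C57BL/6: N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/ml LIF. Practise on wild-type embryos first.

Flush E3.5 blastocysts in M2, remove zonae with acid Tyrode's, and plate singly on inactivated feeders. Leave them for 48 hours, then change half the medium every other day.

Around days five to seven, pick each outgrowth, dissociate with Accutase and replate in a 96-well with feeders. Once colonies appear, feed daily and expand every two to three days. Aspirate gently, since colonies detach easily.

Freeze several vials in 10% DMSO by passages three to five. Genotype after two feeder-free passages, and check sex, mycoplasma, chromosome count (40), Oct4/Nanog staining and a test thaw. Aim for three lines per genotype, including wild-type littermates.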